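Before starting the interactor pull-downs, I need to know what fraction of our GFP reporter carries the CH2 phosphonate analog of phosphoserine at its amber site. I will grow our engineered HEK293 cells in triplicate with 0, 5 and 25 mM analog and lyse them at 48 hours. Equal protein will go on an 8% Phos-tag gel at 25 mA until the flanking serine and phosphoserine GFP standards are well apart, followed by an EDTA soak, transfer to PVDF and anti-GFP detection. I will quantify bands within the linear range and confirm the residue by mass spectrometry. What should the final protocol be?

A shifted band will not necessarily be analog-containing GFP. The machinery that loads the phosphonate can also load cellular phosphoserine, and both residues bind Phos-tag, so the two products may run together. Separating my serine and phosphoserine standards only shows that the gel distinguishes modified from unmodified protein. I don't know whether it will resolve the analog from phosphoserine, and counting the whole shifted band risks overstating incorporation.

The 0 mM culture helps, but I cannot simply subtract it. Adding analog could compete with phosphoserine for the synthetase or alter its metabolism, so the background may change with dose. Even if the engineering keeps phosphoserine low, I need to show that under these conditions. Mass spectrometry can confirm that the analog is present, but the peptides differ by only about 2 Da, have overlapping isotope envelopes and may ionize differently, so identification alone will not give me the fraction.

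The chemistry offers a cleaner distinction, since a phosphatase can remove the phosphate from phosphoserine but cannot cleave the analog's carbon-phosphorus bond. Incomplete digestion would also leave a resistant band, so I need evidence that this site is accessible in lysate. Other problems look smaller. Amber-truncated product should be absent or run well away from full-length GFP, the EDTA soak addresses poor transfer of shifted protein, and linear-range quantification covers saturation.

A digest only helps if the surviving band can be measured, though, so I should ask what the analog band will look like when my standards say to stop. Neither standard contains it, and no argument from structure supplies the answer. Limited experimental evidence suggests that analog-bearing GFP tends to lag well above both forms, clearing them before they part from each other, and spreads out on longer runs. Waiting for well-separated standards could lose part of my signal into the background.

I will therefore shorten the run to roughly 100–120 minutes at 25 mA and accept that serine and phosphoserine travel together. First I will try two run lengths on spare 25 mM lysate and keep the shortest that gives a tight, separate upper band. One phosphatase-treated aliquot will test whether phosphoserine contributes to it. After transferring the entire resolving gel, I will score the high band absent at 0 mM as upper / (upper + lower), with mass spectrometry confirming the residue.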